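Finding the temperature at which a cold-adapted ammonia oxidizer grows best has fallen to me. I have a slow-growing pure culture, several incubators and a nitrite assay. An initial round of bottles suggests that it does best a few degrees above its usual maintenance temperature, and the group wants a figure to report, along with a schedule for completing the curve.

That early advantage may not last, and slowing can continue past the second passage. I will take the leading temperature, its neighbors and a maintenance control through at least three passages, transferring at a fixed nitrite level and dilution. Comparing exponential slopes of ln(nitrite) over time, I will exclude temperatures that keep losing ground to the control and call the fastest stable one the optimum. Only one strain underpins this caution, so my original answer may survive. The schedule should allow about a year for the coldest bottles.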